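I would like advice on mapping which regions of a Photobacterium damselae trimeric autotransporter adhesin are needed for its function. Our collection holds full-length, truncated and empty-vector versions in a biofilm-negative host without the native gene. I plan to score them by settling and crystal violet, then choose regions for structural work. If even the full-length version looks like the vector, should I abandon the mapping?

Settling data come from cells sinking undisturbed, and crystal violet data from material that stays on a washed surface. Neither tests cells packed by centrifugation. Two adhesins of this family slow pellet dispersal in a P. damselae strain without registering in either assay, so you could discard a workable mapping project.

Start with full-length versus vector. Bring late-exponential cultures to OD600 0.5 with medium, and centrifuge 5 mL per 15 mL tube for 5 minutes at 3,220 g and 4 °C. Roll the undisturbed pellets in their supernatant at 33 rpm and room temperature. Measure the liquid's OD600 in triplicate at 0, 30, 45, 60, 90 and 120 minutes, then resuspend fully to verify equal totals.

If full-length pellets release cells more slowly across at least three independent runs, score the truncations likewise. Check that inactive ones reach the surface before calling a region necessary. Your map will describe resistance to dispersal, leaving the mechanism open. Keep the project, and choose structural targets after these curves are in.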